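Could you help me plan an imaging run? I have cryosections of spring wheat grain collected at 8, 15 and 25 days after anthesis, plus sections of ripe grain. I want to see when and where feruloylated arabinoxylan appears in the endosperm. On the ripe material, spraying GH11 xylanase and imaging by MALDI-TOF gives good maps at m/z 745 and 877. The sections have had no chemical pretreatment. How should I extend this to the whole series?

Add acetylxylan esterase to your digest. Young wheat arabinoxylan is heavily acetylated, and xylanase alone releases acetylated oligomers at m/z 743 and 875. Their M+2 isotopes fall about 0.01 Da from your targets, a gap that needs resolving power near 70,000. Those isotopes carry roughly a tenth of the parent intensity, while feruloylated signal may be under a hundredth of nonferuloylated signal. Your day 8 map could therefore mostly show acetylation.

1. Obtain an acetylxylan esterase, for example from family CE6, and check that it leaves a feruloylated standard intact. Alkali is no substitute because it also removes ferulate.
2. Desalt the esterase and xylanase into water.
3. Spray them together finely, starting with about 5 U/mL xylanase at 0.3 µL/mm². Incubate for three hours at 40 °C in saturated humidity. Include lichenase only if you want β-glucan too.
4. On spare day 8 sections, raise the esterase dose until the ladders of peaks 42 Da apart disappear. Use that mixture at all four ages, since deacetylation enlarges the unmodified oligomer pool and may improve xylanase access.
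5. Give adjacent sections xylanase alone. These will map acetylation and tell you whether days 15 and 25 are affected.
6. Spray equal amounts of xyloglucan heptasaccharide on every section as an internal standard, because young tissue can respond many times more strongly. Apply DHB with equimolar dimethylaniline as the matrix.
7. Confirm that 743 and 875 are gone while 745 and 877 persist. If acetylated peaks survive, subtract their predicted M+2 contribution and regard small remainders as uncertain.
8. Compare feruloylated-to-nonferuloylated signal ratios across ages and regions. Report these as relative indices, since the two classes ionize differently.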